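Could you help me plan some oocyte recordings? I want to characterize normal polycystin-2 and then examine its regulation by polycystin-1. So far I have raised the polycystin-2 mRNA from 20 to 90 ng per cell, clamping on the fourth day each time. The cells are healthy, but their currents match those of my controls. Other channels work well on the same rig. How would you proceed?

Keep the 90 ng dose and move your recording to day 7. Four days is too early to judge this channel, which can produce current without a partner after a week. Culture extra oocytes and water controls for the same period. Day 7 is not a proven optimum, so sample day 5 too.

Stay with wild type for the regulation work. The activating mutation F604P is tempting, but polycystin-1 bearing an immunoglobulin kappa signal peptide diminishes its inward current, whereas you should expect wild-type current to rise about twofold.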